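Reading quickly, I would take similar branching in fly neurons expressing active and inactivated tetanus toxin light chain to mean that synaptic release doesn't matter. But the inactivated form can itself shift branching a little, perhaps because some activity survives. Both groups might have changed.

I could make the same mistake with immune cells in collagen droplets. Attractant added equally to gel and medium should give no direction, yet cells may wander outward, possibly because the gel adsorbs some. Subtract that, and weak attraction fades from view. In each case the supposed zero has already travelled part of the way.

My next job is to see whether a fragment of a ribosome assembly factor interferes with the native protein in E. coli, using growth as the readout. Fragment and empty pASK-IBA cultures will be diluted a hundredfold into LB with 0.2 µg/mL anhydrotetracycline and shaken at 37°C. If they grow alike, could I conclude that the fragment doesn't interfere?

Again I have only a treated reference, whose own response would cancel some of the signal. The induced empty vector sits where the disabled chain and the uniform droplet did, though the resemblance is purely logical. For reasons nobody has established, anhydrotetracycline at the outset can hold back empty-vector cells without touching plasmid-free ones. Equal growth might mean two inhibited cultures, and I could discard a working fragment.

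An uninduced group would expose this, but avoiding it takes different timing. I'll grow three cultures per plasmid to OD600 0.5 and divide each between 0.2 µg/mL inducer and solvent. If the empty-vector curves separate, I'll reduce the dose and verify expression. If they coincide, I'll compare induced minus uninduced doublings at two hours between the plasmids.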